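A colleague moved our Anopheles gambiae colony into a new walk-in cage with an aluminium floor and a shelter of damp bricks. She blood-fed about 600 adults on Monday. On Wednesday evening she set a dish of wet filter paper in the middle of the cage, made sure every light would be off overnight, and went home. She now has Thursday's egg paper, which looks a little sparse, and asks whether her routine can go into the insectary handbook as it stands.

She should aim a dim lamp at the dish and leave it on all night, with the dish moved beside the bricks. The room lights can keep their usual cycle. In complete darkness, females in a large cage often lay on a shiny floor, probably because it resembles water and a small unlit dish is hard to find. Her paper may therefore hold only part of the batch. This advice rests on experience in one facility, so she should start with the faintest light that picks out the dish and inspect the floor next morning.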